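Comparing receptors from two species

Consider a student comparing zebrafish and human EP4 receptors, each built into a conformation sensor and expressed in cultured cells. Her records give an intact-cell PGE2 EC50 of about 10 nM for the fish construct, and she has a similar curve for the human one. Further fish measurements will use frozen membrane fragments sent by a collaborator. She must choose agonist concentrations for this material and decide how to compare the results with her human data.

A quick comparison could report a species difference that really comes from the preparation. Prostanoid receptors often lose affinity when cells are disrupted. Because binding itself changes, the loss appears even with sensors that have no amplification. Its cause is unknown, and matching buffers does not prevent it. A series centred on the cellular EC50 may also stop short of saturation, so that normalizing to its last point understates the new EC50.

The essential step is to plan for a membrane EC50 about 10 to 30 times the intact value, here 100 to 300 nM. For sensors in permeabilized cells, the allowance is five- to tenfold.

The student therefore lays out eight half-log concentrations from 0.3 to 1,000 times the cellular EC50, here 3 nM to 10 µM, provided the ligand stays dissolved. This reaches about 97% of maximum after a 30-fold shift and still brackets an unshifted midpoint.

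If she can spare a sample, she first applies A = 100 nM, followed by a saturating dose. The first response as a fraction of the second, f, gives EC50 = A(1 − f)/f for a Hill slope of one. A fraction of 0.25, for example, would mean recentring on 300 nM.

She then runs intact cells in parallel and establishes saturation in each preparation before normalizing. She also examines raw baselines and amplitudes, since a sensor already active in fragments may respond little at any dose. To test whether affinity has changed, she compares exponential washout rates or antagonist Schild plots. Every value is reported with its preparation, and species are compared only within the same preparation.

These factors rest on limited work in HEK293-derived cells, and results elsewhere are mixed. They do not apply to all GPCRs, and their use for a fish receptor is an extrapolation. Use them to choose doses, then measure the actual shift.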